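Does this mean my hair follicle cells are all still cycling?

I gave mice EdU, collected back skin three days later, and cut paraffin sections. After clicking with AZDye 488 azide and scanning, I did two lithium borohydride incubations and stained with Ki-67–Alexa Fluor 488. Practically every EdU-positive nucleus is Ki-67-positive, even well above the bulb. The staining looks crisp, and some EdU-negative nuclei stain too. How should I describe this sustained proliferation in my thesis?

Best answer: AZDye 488 clicked to EdU keeps glowing after two borohydride incubations, even though Alexa Fluor 488 antibodies bleach well. Your second scan therefore includes EdU, so the overlap demonstrates neither cycling nor exit. Those EdU-negative nuclei merely show a working antibody.

Redo Ki-67 on a neighboring section in a separate color, keeping green exclusively for EdU after clicking. Or image your existing conjugate first, bleach, check that it has vanished, and then click, which still works normally. Nobody should assume an exact carryover level from the qualitative evidence available, so check yours by repeating your original procedure without the antibody.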